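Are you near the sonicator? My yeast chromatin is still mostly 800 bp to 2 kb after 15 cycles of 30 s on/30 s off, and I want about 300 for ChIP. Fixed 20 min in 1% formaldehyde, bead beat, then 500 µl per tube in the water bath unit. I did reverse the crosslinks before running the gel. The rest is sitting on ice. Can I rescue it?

Yes, you can very likely rescue it with more sonication. My best bet is that 500 µl is too much per tube, and 15 cycles is often too few for yeast anyway.

Split it into 150 to 250 µl aliquots in 1.5 ml tubes, ideally the hard plastic ones made for your unit, which transmit energy better. Check that the water is at the mark and about 4°C, with little floating ice. Run one aliquot on high for another 10, 20 and 30 cycles, taking 15 µl each time, spinning down droplets and rechilling the bath. The rest will keep overnight on ice with fresh protease inhibitors. For longer, snap freeze it.

Reverse the test samples at 65°C for at least four hours, treat with RNase and proteinase K, and purify before running a 1.5% gel. Leftover RNA can pass for nicely sheared chromatin. Give the remaining aliquots the fewest cycles that put most DNA at 200 to 500 bp, since overdoing it damages epitopes.

If the smear barely moves, look at the buffer next. Shearing is much less efficient without SDS, so add it to 0.1% if yours has none. You can try 0.5% on one aliquot, diluting to 0.1% before the IP. If that fails too, have someone run a sample that normally shears well, to test the bath. Your fallback is a microtip probe: start with six 10 s pulses at about 20% amplitude in 500 µl, with a minute on ice between them and no foaming.

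Twenty minutes of fixation is normal for yeast, so I'd only shorten it if the probe also struggles. In that case, fix the next batch for 10 to 15 minutes, then quench and wash promptly.

Once the size is right, spin at top speed for 10 minutes in the cold, pool the supernatants and set aside your input.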